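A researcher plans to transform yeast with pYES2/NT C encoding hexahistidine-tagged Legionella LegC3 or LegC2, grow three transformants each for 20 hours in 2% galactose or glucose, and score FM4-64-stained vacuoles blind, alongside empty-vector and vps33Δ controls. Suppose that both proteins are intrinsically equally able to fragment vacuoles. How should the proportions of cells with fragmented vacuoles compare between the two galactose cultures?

Let's start with what we see. FM4-64 travels by endocytosis to the vacuole membrane, so we are scoring membrane shape, whatever its cause. Could galactose or dye stranded in endosomes mimic fragmentation? Empty vector in galactose gives us the medium's contribution, and an adequate chase lets us distinguish vacuole lobes from small puncta. The vps33Δ cells show us severe disruption.

Now imagine LegC2 were never made. Its culture would resemble empty vector, and we might wrongly call LegC3 specific. How likely is that? Both genes come from the same organism and share a multicopy vector, strong promoter, translation start and N-terminal tag, with 20 hours to accumulate protein. Their stability could differ enough to shift the percentages, but erasing one phenotype would require that protein to stay below its effective level in most cells. Nothing here points to such a failure.

We should therefore expect broadly similar proportions of fragmented cells in the two galactose cultures, both above empty vector, with the glucose cultures near baseline. Equal potency does not guarantee identical percentages, so if a large gap appeared, we would compare full-length protein on an anti-His blot before attributing it to specificity.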